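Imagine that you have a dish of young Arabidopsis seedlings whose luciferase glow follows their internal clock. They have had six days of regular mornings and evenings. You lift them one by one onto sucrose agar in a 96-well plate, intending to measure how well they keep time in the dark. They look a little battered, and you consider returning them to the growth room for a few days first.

That kindness can cost you the rhythm. With each further day and night in those wells, the oscillation tends to die away sooner and peak about an hour later. After three, perhaps a quarter won't yield a fit. We don't know why, and the evidence is narrow, so try it yourself with equally old seedlings. Your default, though, should be to transfer near dusk and record that evening, for every group. Then count everybody. Report the fraction that failed, and enter each failure as 1 when averaging relative amplitude error, or your worst rhythms will vanish from the answer.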